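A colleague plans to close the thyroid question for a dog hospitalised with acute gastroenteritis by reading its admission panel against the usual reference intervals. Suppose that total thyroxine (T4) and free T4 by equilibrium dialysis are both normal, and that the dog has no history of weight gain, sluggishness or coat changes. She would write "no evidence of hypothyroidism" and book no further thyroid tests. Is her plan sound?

Yes. The panel to distrust is one from a sick dog with low total T4, because dialysis free T4 can then be low despite a healthy thyroid. How often that happens varies by laboratory, so such a panel would call for checking her laboratory's figures for those dogs and retesting after recovery, two to four weeks after discharge.

This dog's total T4 is normal, and its free T4 agrees, as it nearly always does in that situation. There is no low value to misread. She should sign off the panel as planned.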